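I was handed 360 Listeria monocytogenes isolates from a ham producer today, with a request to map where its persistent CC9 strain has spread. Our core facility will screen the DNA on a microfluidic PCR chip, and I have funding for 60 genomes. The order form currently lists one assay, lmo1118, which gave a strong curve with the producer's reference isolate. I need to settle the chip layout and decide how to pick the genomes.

These data arise when the chip combines each DNA sample with each assay in a tiny chamber and records a cycle threshold (Ct). A chamber reports on one short stretch of DNA. That matters because lmo1118 can be deleted, probably through flanking insertion sequences, from otherwise near-identical members of a clone. My reference cannot vouch for its relatives, so I need evidence of another identity before dropping any isolate.

1. I will list the clonal complexes (CCs) previously found at this producer, or those common in meat processing if records are lacking, and search existing genomes for marker loss.
2. I will calibrate on the chip itself, using known positives and negatives at matching DNA concentrations. Each cutoff goes just above the early true positives. A borrowed cutoff could accept a late signal from the wrong CC and cost me a match.
3. I will keep all CC9 positives as candidates.
4. I will check negatives against the other CCs. On plates I would go commonest first, but the chip can run them together. Only clear positives leave the pool, and intermediate values stay unassigned.
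5. I will confirm the species of the unassigned isolates and book their sequencing first.
6. Remaining slots go to CC9 positives across rooms and dates, plus a few exclusions for verification. If slots run short, I will sample both candidate groups and report the rest as unresolved.
7. I will call matches by genome-wide distance to the reference.

The share of CC9 missed is about Uf/(P + Uf), where P counts marker positives, U counts unassigned isolates, and f is the CC9 fraction among sequenced unassigned isolates. Searching their raw reads will separate deletion from PCR failure, since this region can assemble poorly. Evidence for frequent loss comes from just one clone, so I need my own estimate.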